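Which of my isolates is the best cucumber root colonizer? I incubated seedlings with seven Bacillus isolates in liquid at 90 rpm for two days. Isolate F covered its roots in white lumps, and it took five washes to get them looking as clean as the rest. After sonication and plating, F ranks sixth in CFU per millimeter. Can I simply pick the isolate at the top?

Not yet. Those lumps were probably F's biofilm, so every extra wash discarded colonizers.

Start again, giving all roots just two slow dips, and image spares on either side of that step. Plate six roots per isolate. Put six more colonized, dipped seedlings individually into fresh medium, each with a sterile partner and no added bacteria. After 48 hours of shaking, dip the partners' roots, disperse their bacteria and plate.

Rank both sets by mean log CFU/mm. Where they disagree and dipping visibly removes much biofilm, trust the partner ranking more.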